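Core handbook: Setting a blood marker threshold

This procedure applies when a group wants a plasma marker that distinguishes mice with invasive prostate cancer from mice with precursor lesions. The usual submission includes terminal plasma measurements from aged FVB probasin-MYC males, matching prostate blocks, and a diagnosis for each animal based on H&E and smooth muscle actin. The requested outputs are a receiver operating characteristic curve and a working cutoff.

Such diagnoses usually arise from someone seeing glands without muscle and recording cancer. However, cribriform precursors lose muscle before they lose basal cells. Some "cancer" mice may therefore belong in the comparison group, distorting any cutoff.

1. Obtain adjacent p63 or keratin 5 sections before fitting anything, because the reference diagnoses determine the whole curve. Benign glands must label, proving the stain worked.
2. Accept definite cancer only when glands both infiltrate stroma or fat and lack all basal cells. Inspect another level, as remaining cells may be scattered.
3. Treat confined cribriform glands retaining basal cells as precursors, since missing actin does not establish invasion.
4. Record small stromal outgrowths from those glands as apparent microinvasion, with their basal status. Include bland ones, because atypia here is weaker than in ordinary intraepithelial neoplasia.
5. Group mice by their most advanced lesion, blind to plasma values. Fit definite cancer against precursors and display microinvasion separately, so uncertain cases cannot set the threshold.
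6. Report how many diagnoses changed, because misclassification rates for these descriptive criteria are unknown.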